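**G and C positions with no known modification often pass a 5% misincorporation cutoff**

When you call RNA modifications from reverse transcription errors, requiring 5% misincorporation plus statistical significance sounds conservative. In OTTR-seq of archaeal tRNA, however, G and C positions with no known modification show more misincorporation than A and U positions. They often exceed 5% and pass even a significance test that uses a separate background for each base. A uniform 5% cutoff accepts these sites, so you risk reporting and following up modifications that are not there. Be alert whenever one cutoff covers all four bases, especially if your new calls are mostly G and C sites just above it.

A small p-value does not settle the matter. When a test compares each site with one threshold per base, any site consistently above that threshold becomes significant with enough reads, whether or not it is modified. Why G and C run higher is less certain. A likely explanation is background error inherent to those bases, although some of the excess could come from real, unannotated modifications.

A workable remedy is to make the rate cutoff itself depend on the reference base. Using mature tRNA reads, test each site with a beta model against the 75th percentile of rates for its base. Call a site high-confidence when its adjusted p-value is below 0.05 and its rate exceeds 10% for G or C, or 5% for A or U. This scheme is not known to outperform alternatives such as a higher uniform cutoff.

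Keep significant sites below these cutoffs as separately labeled, moderate-confidence candidates, because that group contains both real modifications and false positives. Do not read an uncalled site as unmodified, since the method misses modifications that barely disturb reverse transcription, such as pseudouridine.

The pattern and these cutoffs come from one library protocol with one reverse transcriptase. For your own species, enzyme or protocol, treat the numbers as starting values, and do not assume that a uniform 5% is safe.

To check your libraries, take well-covered positions established as unmodified and away from known modifications, or put unmodified transcripts through the same preparation. For each base, find the fraction of those positions that are significant and above 5%.

Keep a uniform cutoff if background at all four bases sits well below it. If G or C passes clearly more often than A and U, raise that base's cutoff, starting at 10%, and report the weaker significant sites as candidates.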